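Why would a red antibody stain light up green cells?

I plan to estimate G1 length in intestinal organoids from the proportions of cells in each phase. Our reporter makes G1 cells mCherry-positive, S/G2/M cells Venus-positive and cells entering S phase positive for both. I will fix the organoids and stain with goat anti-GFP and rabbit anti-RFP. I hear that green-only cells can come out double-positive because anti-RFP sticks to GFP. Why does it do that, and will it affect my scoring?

The effect is real, but you are treating a probable cause as a settled one. With one goat anti-EGFP and rabbit anti-RFP combination, EGFP-only cells in fixed cortical cultures stain for both reporters, while dsRed cells stay red-only. Binding of the anti-RFP to EGFP is the best guess, though the fault could instead lie with a secondary antibody.

Venus and mCherry in organoids may or may not behave that way. If they do, you would score S/G2/M cells as entering S phase, and any duration that uses that class would be wrong. Your G1 cells would still look reassuringly clean.

Stain Venus-only and mCherry-only organoids with all your primaries and secondaries, and image them at your scoring settings. The Venus-only sample matters most. If it shows red, change the antibody combination and test the entire new set, since a new anti-RFP by itself might not cure it. Score phases and estimate G1 length once Venus-only organoids show no red and mCherry-only organoids are detected cleanly.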